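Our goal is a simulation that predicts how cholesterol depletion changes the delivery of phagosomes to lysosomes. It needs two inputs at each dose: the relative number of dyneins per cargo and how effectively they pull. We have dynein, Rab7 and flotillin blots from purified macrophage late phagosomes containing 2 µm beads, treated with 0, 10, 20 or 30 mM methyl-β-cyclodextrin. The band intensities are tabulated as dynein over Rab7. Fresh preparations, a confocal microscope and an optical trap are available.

The motor-number input must be recalculated before any fitting. Relative to control, each tabulated value equals dynein retention divided by Rab7 retention. Extraction can remove about half the Rab7 and flotillin while sparing dynein, giving a value near 2. The simulation would then assign twice the true motor number and underestimate each motor's contribution.

1. We will estimate motor number from lanes containing equal numbers of phagosomes, matched by optical density at 600 nm against a bead standard curve. The input will be treated dynein divided by untreated dynein, within the linear range. Rab7 and flotillin will be tabulated separately, and filipin will confirm cholesterol loss.

2. We will give the model a separate clustering term. Dynein immunofluorescence will be traced blind around 20 or more phagosomes per dose. Trace means should follow the blots, while a falling standard deviation at constant mean will suggest dispersal. Diffraction makes this only a coarse index.

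3. We will constrain pulling performance with motile fraction, velocity and time above half-maximal load in the trap, compared at matched stall forces. Poor cooperation predicts fewer movers and shorter stalls at normal speed. Dynein-coated beads will receive the same doses to test for direct inhibition.

4. We will test the cause before linking clustering to delivery, because cyclodextrin disperses dynein and removes Rab7 together. Purified lipophosphoglycan will be used to disperse clusters, with checks that cholesterol, Rab7 and dynein all remain. Impaired transport under those conditions would support the link.

The model must allow delivery to fail at constant motor number. Because laboratories disagree about retention, we will use our measured values instead of fixing dynein at 100%. Predictions for living cells, where recruitment continues, or for longer exposures will remain provisional until retention is measured under those conditions.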